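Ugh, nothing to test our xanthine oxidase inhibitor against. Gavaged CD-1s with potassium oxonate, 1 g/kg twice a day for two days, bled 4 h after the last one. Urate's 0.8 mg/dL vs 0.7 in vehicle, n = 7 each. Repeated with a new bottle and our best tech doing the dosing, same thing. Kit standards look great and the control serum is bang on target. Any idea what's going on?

It's probably the regimen. In CD-1s, one to three days of oral oxonate alone can leave urate near baseline at 4 hours. Uricase inhibition may be incomplete, or you may be missing an earlier peak. Results vary between labs, so pilot any change.

Compare your gavage with 300 mg/kg intraperitoneally. Bleed three or four mice per time at 1, 2 and 4 hours, alongside vehicle controls, and look for roughly a doubling.

Supplying more substrate suits a xanthine oxidase inhibitor well. Gavage inosine and oxonate at 1.5 g/kg each twice daily, expecting about 2 mg/dL, or try hypoxanthine at 300 to 500 mg/kg with the oxonate. Oral oxonate alone at 250 mg/kg daily for seven days may also work, but check for kidney injury. Include allopurinol at 5 to 10 mg/kg as your positive control.

Bleed under anesthesia before euthanasia, then chill and spin promptly, since mouse blood keeps making urate in the tube.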